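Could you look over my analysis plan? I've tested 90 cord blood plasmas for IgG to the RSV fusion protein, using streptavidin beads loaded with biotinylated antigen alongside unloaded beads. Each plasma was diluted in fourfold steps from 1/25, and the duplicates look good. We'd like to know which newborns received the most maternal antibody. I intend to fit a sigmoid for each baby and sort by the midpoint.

Each curve comes from one baby's mixture of antibodies binding the beads, and different mixtures can plateau orders of magnitude apart. Sorting by midpoint erases that height, promoting babies with little binding.

View the raw curves together. If their tops differ substantially, sort by the area under the loaded-minus-unloaded signal across one common log-dilution range. The log of the loaded-to-unloaded ratio at 1/100 may serve equally well, even where a curve has levelled off. This has had little testing across platforms, so verify the order with a separate quantitative assay.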